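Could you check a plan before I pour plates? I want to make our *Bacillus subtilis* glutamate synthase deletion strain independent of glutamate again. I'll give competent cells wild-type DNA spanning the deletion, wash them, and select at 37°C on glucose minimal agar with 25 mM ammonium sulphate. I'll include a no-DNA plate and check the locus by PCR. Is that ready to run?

Selecting this strain without glutamate resembles a suppressor hunt, where an ordinary recipe can set the bar too high. A supply that satisfies an efficient pathway may leave a feeble replacement with no visible growth. That is probably why spontaneous bypass mutants are missed at your ammonium level, yet appear readily with about five times more.

For that to trouble you, though, the cells you want would have to depend on a feeble replacement. Your DNA gives them back glutamate synthase itself. They will assimilate ammonium as the wild type does, on a medium that suits the wild type. Pour the plates as written, restreak a few transformants and run your PCR.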